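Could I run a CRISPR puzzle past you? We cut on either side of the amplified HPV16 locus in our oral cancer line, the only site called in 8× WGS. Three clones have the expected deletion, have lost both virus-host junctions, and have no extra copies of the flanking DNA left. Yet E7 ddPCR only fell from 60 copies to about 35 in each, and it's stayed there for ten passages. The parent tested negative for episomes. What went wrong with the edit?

Probably nothing. The edit looks complete, and the same stable 35 copies in three clones suggests a second integration already in the parent. A virus-only tandem array has just two host junctions however long it is, easily missed at 8×, especially in repetitive DNA. Reintegrated or circularized excision products should vary between independent clones.

Run a single-cutter Southern on the parent and clones. Such an array should give a strong band in both, near 7.9 kb for full-length repeats. Alternatively, run metaphase FISH with HPV16 and a probe just outside your deletion. A shared HPV signal elsewhere would settle it, though nearby arrays can merge. Fiber-FISH with viral and flanking probes distinguishes virus-only from virus-host repeats.

Map that site with long reads or HPV capture, then design flanking guides. Check E6/E7 RNA first, since the remaining array may be silent or may be keeping your clones alive.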